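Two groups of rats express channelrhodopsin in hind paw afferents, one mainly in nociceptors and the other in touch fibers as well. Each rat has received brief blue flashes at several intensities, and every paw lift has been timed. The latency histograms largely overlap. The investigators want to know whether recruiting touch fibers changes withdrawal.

Start with what produces a latency. Light drives afferents, the spinal cord combines their input, and the paw lifts when net excitation crosses a threshold. A flash fires recruited fibers almost together, so both groups may cross on the first volley. Brighter flashes preserve that synchrony.

Now let intensity climb as I(t) = Imax × t/T. Ignoring adaptation, a fiber with threshold θ joins at t = Tθ/Imax. Recruitment spreads out, which may give touch input time to inhibit nociceptive signaling. If that balance fluctuates, one rat will respond sometimes early and sometimes late.

It follows that you should test both waveforms and measure scatter within animals. Set T to 15 s, and pilot one shared Imax so that the faster group withdraws after 1–2 s. Give each rat at least seven ramps, counterbalanced with flashes, keeping nonresponses as censored values. Compare each rat's median latency and coefficient of variation (SD/mean) between groups.

The mechanism is untested and the supporting evidence is limited to mice, so check in your pilot, including opsin-negative rats to exclude heating.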